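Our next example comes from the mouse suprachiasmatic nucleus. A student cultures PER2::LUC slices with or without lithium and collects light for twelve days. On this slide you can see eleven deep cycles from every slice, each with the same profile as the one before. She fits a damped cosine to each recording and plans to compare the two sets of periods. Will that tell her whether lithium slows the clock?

Yes, it will. You would worry if she had three feeble cycles with shifting outlines. In that case, the fit, peaks, troughs, and rising and falling crossings could disagree even about the direction, and she would need to analyze each separately. But look at what she has: eleven deep cycles with a repeating profile. Every feature comes around at the same interval, and any small timing error is spread over ten intervals. She should keep her fit, compare the groups as planned, and report the difference with its confidence interval.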